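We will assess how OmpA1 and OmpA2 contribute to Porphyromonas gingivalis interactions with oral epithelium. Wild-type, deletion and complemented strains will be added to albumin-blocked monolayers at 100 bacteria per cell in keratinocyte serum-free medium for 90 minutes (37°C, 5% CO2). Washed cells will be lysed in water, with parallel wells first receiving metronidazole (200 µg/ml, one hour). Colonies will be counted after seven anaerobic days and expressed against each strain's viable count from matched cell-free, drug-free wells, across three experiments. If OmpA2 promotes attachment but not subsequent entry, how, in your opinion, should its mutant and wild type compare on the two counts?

The wells without metronidazole measure all cell-associated bacteria, both attached and internalised, while the treated wells measure those protected inside cells. Because attachment precedes entry, a strain that attaches poorly supplies fewer bacteria for uptake, even when uptake itself works normally.

One might worry that an anaerobe lacking an outer membrane protein would survive 90 minutes in oxygenated medium less well, mimicking an attachment defect. However, each strain is expressed against its own viable count from matched cell-free wells, which accounts for such losses and for unequal inocula. That concern should not alter the comparison.

The informative quantity for entry is the protected count divided by the total cell-associated count. If attachment fell to a quarter, for example, the protected count should also fall to about a quarter, leaving this ratio intact. I therefore expect the OmpA2 mutant to be lower than wild type on both counts by roughly the same factor, with a similar fraction internalised and with complementation restoring both counts towards wild-type levels.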